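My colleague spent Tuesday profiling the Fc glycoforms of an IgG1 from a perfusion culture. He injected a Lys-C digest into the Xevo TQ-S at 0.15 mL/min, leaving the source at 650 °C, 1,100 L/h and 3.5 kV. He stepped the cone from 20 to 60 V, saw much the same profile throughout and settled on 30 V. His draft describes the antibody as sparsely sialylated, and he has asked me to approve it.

Retune desolvation temperature, gas flow and capillary voltage together while measuring sialic acid loss. Heat and gas especially can destroy sialylated forms at every cone setting, so his unchanging profile cannot rule out damage. Track F = D/(D + P), where P is the parent's area and D is the coeluting area lacking one sialic acid, keeping the native smaller form chromatographically separate. Use a factorial design with replicated center points, reaching down to 350 °C, 400 L/h and 3 kV. Approval should wait until he repeats the profile with minimal F and sufficient signal.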